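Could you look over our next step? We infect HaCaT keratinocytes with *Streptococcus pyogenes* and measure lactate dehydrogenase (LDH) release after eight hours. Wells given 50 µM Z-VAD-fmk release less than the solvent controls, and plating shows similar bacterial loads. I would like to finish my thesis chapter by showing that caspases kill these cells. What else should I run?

Start by asking whether your drug inhibits SpeB, the cysteine protease your organism secretes. There is a precedent in *Staphylococcus aureus*: Z-VAD-fmk inhibits purified staphopain A, which itself promotes apoptosis-like killing of epithelial cells. Apparent caspase dependence there may reflect a bacterial target, even with equal loads. That does not prove the same for SpeB, so test it.

1. Assay active, purified SpeB with a fluorogenic substrate at drug concentrations below, at and above 50 µM. Run solvent alone, substrate without enzyme, and E-64 as a positive inhibition control. Inhibition here would not tell you its extent inside cells.
2. Borrow a SpeB-deficient strain with its parent and complemented derivative, and infect with and without drug. Extend sampling if the mutant causes little lysis.
3. Remove the corresponding uninfected backgrounds and compute 1 − (treated LDH / solvent LDH). Continued rescue without SpeB means something else is being inhibited. Vanishing rescue could mean either SpeB or caspases that it activates.
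4. Knock out the candidate caspases, and film whether activation comes before rupture.

Rest your chapter's conclusion on that independent evidence.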